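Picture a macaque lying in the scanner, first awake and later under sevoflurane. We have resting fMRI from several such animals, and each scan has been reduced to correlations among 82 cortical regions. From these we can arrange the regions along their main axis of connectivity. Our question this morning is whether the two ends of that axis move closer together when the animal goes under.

You could miss that contraction with the default gradient settings. Keeping eight connections per region and applying normalized angle similarity probably washes out contrast between states. So, before looking, declare cosine similarity at 10% density your primary analysis. Then run normalized angle at 10%, 50% and 90%. Leave alpha at 0.5, since it hardly matters. Make sure every graph is connected, compare states under matching settings, and report all four standardized effects. This advice rests on few animals, so see for yourselves whether the four agree in direction.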